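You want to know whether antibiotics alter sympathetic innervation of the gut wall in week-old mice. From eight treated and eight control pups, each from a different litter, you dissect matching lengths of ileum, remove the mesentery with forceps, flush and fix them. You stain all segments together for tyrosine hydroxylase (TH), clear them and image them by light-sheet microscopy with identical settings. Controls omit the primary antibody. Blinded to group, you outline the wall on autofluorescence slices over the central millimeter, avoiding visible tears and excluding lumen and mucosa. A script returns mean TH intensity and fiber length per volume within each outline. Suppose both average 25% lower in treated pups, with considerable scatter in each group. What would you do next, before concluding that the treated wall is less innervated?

Staining together and imaging identically make a batch effect unlikely, and separate litters mean that I am not counting siblings as independent. The controls without primary antibody address background from the secondary and the tissue, while blinding protects the outlining from my expectations. With eight pups per group and considerable scatter, the interval around 25% may be wide. Agreement between intensity and length adds little assurance, because both come from the same signal inside the same outline.

Does that outline contain the same layers in every pup? I have defined its inner limit by excluding mucosa, but its outer limit is whatever surface survived dissection. The muscle coat of a week-old ileum is very thin, and pulling off mesentery can peel away serosa and longitudinal muscle, taking myenteric plexus along. Avoiding visible tears removes ragged damage, but a clean separation could leave a smooth surface that passes for intact wall in autofluorescence. Gentler pulling could instead leave tags of mesentery, with their heavily innervated arteries, inside my outline.

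Either would matter because sympathetic fibers are concentrated in the plexuses and around vessels. Losing a thin outer layer could remove much of the TH signal and relatively little volume, lowering both measurements together. Uneven dissection would also produce scatter. If it were random, it would mainly add noise, but antibiotics can change gut distension and tissue development, so treated segments might come apart differently under the same forceps. Blinding would not prevent that bias, and more pups would only estimate it more precisely.

I do not know that this happened, and a real reduction remains plausible. The script's numbers cannot distinguish the possibilities, but the existing images probably can. My next step is to reopen all sixteen stacks, still coded, and overlay TH and the outlines in cross section, checking around the circumference for continuous outer muscle and plexus and for attached mesentery. I will then remeasure only intact, matching wall, and conclude that innervation density is lower only if the difference persists beyond the scatter.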